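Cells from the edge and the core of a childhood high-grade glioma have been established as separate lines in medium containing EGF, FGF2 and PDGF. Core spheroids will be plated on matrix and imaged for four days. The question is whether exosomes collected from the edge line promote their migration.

Control migration, A, already reflects growth factors plus the core cells' exosomes. If migration has a ceiling M, a plausible but unproven assumption, edge exosomes can add at most M − A, perhaps nothing. Reducing secretion lowers migration to C, widening that margin to M − C.

So include continuous GW4869 immediately, at a harmless dose that demonstrably cuts vesicle release. Measure vehicle with liposomes (A) or edge exosomes (B), and inhibitor with liposomes (C) or edge exosomes (D). Positive D − C shows rescue, and reproducibly positive (D − C) − (B − A) shows that suppression uncovered a response.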